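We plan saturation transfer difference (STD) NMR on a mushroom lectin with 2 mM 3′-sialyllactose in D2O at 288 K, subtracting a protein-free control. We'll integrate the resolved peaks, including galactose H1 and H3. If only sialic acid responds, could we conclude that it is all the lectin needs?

Most people would worry about irradiating the ligand directly, but your protein-free control accounts for that. My concern is that you'd be dismissing something through a test that demands more than the property you care about, so real positives can fail it. A viable mycobacterial deletion mutant can prove unobtainable directly, possibly because it must also arise, compete and survive selection.

Your extra demand is a resolved, nonexchangeable proton near the protein. Galactose can bind through O4 and C6, where the nearby protons overlap, so your motif could come out one sugar short.

So no, you couldn't. Galactose can be silent even at H3, the linkage position, yet supply about 30% of the interface and be needed for detectable binding. Test sialic acid's α-methyl glycoside and 6′-sialyllactose beside the parent, each at 2 mM with 25–50 µM lectin. If all three bind, sialic acid suffices. If only the parent does, galactose and its linkage probably matter.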